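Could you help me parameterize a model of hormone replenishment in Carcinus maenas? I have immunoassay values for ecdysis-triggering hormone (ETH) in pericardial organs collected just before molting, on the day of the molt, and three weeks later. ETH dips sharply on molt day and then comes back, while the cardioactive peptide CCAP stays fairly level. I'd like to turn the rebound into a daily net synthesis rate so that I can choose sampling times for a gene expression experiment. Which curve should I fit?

A dip and rebound like yours can arise from dissection alone. Most ETH lies on the anterior and posterior bars, and around the molt the organ is so clear and delicate that these are readily left behind. That can imitate a fall of about 95%. When dissection becomes easier again, the store seems to refill. CCAP runs throughout the organ and can stay level regardless, so it offers no reassurance. Only a marker confined to the same regions would.

Your rate depends on the molt-day value, so secure that before fitting anything.

1. Look for records showing that each organ had its bars. Without them, present recovered amounts with the tissue-loss caveat, and derive neither a depletion percentage nor a refill rate.
2. Collect new organs, judge completeness before extracting, and list exclusions at each time point.
3. Assay trimmed and complete organs from a single stage to see whether trimming recreates your dip.
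4. Stain intact molt-day organs for emptied terminals.

If the dip survives, calculate net refilling as (later content − molt-day content) / days elapsed. Whether these stores truly fall is still unsettled.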